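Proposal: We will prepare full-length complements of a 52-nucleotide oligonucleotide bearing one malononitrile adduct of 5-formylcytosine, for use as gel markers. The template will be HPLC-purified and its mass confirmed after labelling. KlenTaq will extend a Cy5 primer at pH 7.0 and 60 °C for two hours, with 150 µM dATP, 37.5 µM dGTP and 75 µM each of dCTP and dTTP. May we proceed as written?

Review: Leftover malononitrile reaching the enzyme is the obvious concern, but the HPLC step disposes of it. My attention goes instead to the modified position, where the reaction can branch. When one branch leads to an intermediate that is hard to process, generously supplying that branch just accumulates unfinished material.

KlenTaq can place either A or G opposite this adduct, and at pH 7.0 it prefers A by only about 1.7-fold. Your mix would raise A insertion to around 85%. That may seem appropriate for a base that reads as T, but the related Thermo Sequenase pauses precisely because it has inserted A. I suspect KlenTaq will too, leaving a marker contaminated with strands that end near the adduct.

Please run a pilot with the two concentrations exchanged, giving 37.5 µM dATP and 150 µM dGTP, alongside your present mix. Predicted A insertion then falls to about 30%. If the suspicion is right, the stalled band should weaken relative to the full-length one, although it may not vanish. In that case, and provided that scarce dATP causes no new stops, make the markers with the dGTP-rich mix.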